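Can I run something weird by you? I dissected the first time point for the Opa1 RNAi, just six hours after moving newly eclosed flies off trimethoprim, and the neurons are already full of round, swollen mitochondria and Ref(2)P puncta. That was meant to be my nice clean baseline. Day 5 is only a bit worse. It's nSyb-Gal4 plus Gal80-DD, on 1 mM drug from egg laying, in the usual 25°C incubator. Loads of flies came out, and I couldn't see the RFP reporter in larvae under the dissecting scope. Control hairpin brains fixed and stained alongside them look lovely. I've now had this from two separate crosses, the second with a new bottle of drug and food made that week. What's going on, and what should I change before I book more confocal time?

Your knockdown probably started during development. At 25°C, Gal80-DD only partly represses nSyb-Gal4 even on fresh trimethoprim, and repression may weaken further in pupae, which don't eat. Six hours is too short to plausibly clear the drug, deplete Opa1 and accumulate Ref(2)P. Leaky RNAi can damage mitochondria despite good eclosion and invisible RFP.

Keep your stocks and 1 mM drug, but rear at 18°C from egg laying (about three weeks), then move newly eclosed adults to plain food at 25°C. Cooling probably lowers Gal4 output enough for Gal80 to contain it.

Before booking the confocal, check mitochondria, Ref(2)P and RFP in dissected brains from wandering larvae, mid and late pupae, and fresh adults on a compound fluorescence scope, alongside no-driver controls. Defects appearing in pupae point to the feeding gap, while larval defects mean repression was never complete. Mild leak may remain. If it's too much:

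- Add tub-Gal80ts, rear at 18°C, and move two- to three-day-old adults to 29°C off drug, with controls treated identically, since heat speeds aging.
- With your current stocks, you could try more larval drug and a week on drug at 18°C as adults before withdrawal, but the mitochondria may not fully recover.

If you need to stay at 25°C, use neuronal GeneSwitch with about 200 µM RU486, checking for leak first.

Restart the time course once day 1 climbing matches controls and a few uninduced brains show near-normal mitochondria, and make that your baseline, followed by days 1, 3, 5 and 10.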